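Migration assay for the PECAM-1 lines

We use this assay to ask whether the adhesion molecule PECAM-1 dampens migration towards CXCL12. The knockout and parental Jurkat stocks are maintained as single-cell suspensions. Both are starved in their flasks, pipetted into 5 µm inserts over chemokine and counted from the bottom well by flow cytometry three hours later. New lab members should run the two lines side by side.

Junction-forming cells need to settle densely on the insert first, because dispersing them can make controls as mobile as knockouts. These suspension cells have no stable junctions to lose, so the ordinary procedure applies.

1. Load equal numbers of viable cells, because input affects recovery.
2. Start the gradient immediately, as there is no layer to rebuild.
3. Include wells without CXCL12 to measure background crossing.
4. Collect at three hours and express knockout counts relative to that day's parental counts, which allows for variation between runs.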